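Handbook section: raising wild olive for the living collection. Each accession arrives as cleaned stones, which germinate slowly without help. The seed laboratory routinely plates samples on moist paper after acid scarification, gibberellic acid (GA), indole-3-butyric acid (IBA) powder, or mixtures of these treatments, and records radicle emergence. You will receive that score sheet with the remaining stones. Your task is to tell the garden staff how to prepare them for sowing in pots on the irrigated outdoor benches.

Make the final choice in pots. GA alone can lead on paper and fail in soil, while a combination that plated badly can give the most plants.

1. Use the score sheet to choose doses, and read each combination separately. Acid can help in one mixture and hurt in another, so its average may misleadingly be zero.
2. Set up untreated, acid, GA, IBA, acid plus GA, and acid plus GA plus IBA groups. Keep the last even if it plated worst, because this is where a good treatment is most easily lost. Watering may leach GA before it penetrates an intact stone, and IBA may promote mold only under constant wetness.
3. Allow about 70 stones per group, which is enough to reveal large differences.
4. Scarify first, since acid would degrade the hormones. Calibrate the exposure for olive, because times do not transfer between species. Work in a fume hood with acid protection, then neutralize, wash and dry the stones.
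5. Soak in GA, drain and dry. Dust with IBA last so that the soak cannot remove it.
6. Sow in the garden's usual pots and mix, randomize their positions, and water normally. Sheltering them would defeat the purpose.
7. Count for at least two months, and longer if seedlings are still appearing. Emergence from soil lags well behind germination on paper.
8. Compare live seedlings per stone sown with a binomial model. When including the plate data, add a treatment-by-setting interaction so that the rankings can differ. Recommend the best treatment in pots, even if it is a simple one.
9. If nothing comes up, test viability, since dead seed cannot rank treatments.

The evidence for this reversal comes from one other species at one site, and its explanation is untested. Your pots will show whether it applies to olive.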